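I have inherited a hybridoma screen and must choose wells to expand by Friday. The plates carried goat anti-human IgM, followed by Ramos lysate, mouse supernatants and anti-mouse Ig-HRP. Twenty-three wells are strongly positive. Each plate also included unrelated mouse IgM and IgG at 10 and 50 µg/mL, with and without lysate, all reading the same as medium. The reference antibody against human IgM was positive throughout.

Can I take these readings at face value? This kind of sandwich misleads when the capture serum recognizes mouse μ chains as well as human ones. Any IgM-secreting well can then look like a hit, and I would need a second detector, such as protein G-HRP over an F(ab')2 coat, to pick out the IgG binders.

But unrelated mouse IgM was already on these very plates, at concentrations like those in culture supernatant, and it gave nothing. If the coat were catching mouse IgM, those wells would have developed color. This lot is not doing so, and I have no reason to rebuild the assay.

I will expand all twenty-three and freeze backups. After that comes the normal follow-up: I will isotype them, repeat the ELISA with and without lysate, and confirm binding on purified human IgM and on cells that do or do not express it, since other lysate proteins can ride along with the antigen. Whatever holds up goes to subcloning.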